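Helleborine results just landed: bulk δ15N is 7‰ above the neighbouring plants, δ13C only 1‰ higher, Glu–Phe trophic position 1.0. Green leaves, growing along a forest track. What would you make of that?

I'd read that as a helleborine making most of its own carbon while probably getting much of its nitrogen through fungi. That suits a bright trackside, since green helleborines tend to rely less on fungal carbon in better light. They also often partner with ectomycorrhizal ascomycetes, including truffle relatives, which can be strongly enriched in 15N.

A trophic position of 1.0 doesn't show autotrophy. Even plants living entirely on fungi can score 1 or less, because the fungus raises Glu δ15N and the plant then appears to raise Phe, cancelling the signal. The 1‰ carbon difference is weak evidence by itself, because light and water use can produce that much.

First, compare Glu and Phe separately with the neighbours. If both are clearly higher, that supports uptake of fungal organic nitrogen, though the test is tentative in green plants and doesn't measure carbon gain. If you can get fruiting bodies of its fungus, look for plant Phe well above theirs, with a smaller gap in Glu. Check too that your references grew within a metre or so, in the same light and verge soil, since tracks can alter soil δ15N and so raise both amino acids.

If fungal carbon is the real question, sample about five helleborines each from the track and deep shade, with three reference species at each spot. Greater relative 13C enrichment in shade would support it, and δ2H is a useful addition if carbon stays ambiguous. Freeze a few root pieces for fungal identification if permitted.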